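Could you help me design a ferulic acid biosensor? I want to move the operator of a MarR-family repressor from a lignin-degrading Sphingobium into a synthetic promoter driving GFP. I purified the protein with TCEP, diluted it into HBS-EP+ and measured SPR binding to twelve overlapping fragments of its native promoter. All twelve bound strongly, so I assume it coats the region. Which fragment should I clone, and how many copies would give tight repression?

Hold off on cloning, because these responses cannot yet identify an operator or establish coating. Your TCEP was diluted into buffer without reductant. If the repressor has even one cysteine, its dimers may have become disulfide-linked, and their extra mass could make every fragment look like a good choice.

1. Inspect the protein sequence. If cysteine is present, reduce an aliquot and repeat all twelve measurements with fresh 1 mM DTT in the diluent and running buffer. Keep concentration and salt unchanged, and leave out competitor.
2. See whether binding narrows to a few fragments, which would implicate oxidation. Nobody knows how common this is, so if the pattern stays, examine aggregation, charge effects and surface binding.
3. Measure the reduced protein at 10, 100 and 1,000 nM alongside unrelated DNA, so that you do not miss a modest-affinity site.
4. Shorten and align the remaining positives to find the operator boundaries.
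5. Clone that site, then choose the copy number by measuring GFP with and without ferulic acid.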